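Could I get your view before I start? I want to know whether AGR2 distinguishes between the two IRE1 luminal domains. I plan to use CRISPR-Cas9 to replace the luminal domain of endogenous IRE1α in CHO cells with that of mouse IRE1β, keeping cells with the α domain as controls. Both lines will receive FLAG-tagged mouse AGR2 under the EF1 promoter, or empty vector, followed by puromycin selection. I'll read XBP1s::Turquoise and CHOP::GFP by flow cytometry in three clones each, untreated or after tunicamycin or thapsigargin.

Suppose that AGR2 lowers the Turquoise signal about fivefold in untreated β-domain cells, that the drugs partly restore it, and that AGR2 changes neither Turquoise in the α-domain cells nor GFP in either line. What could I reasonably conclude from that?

I picture these cells making AGR2 for days during selection, long enough for existing Turquoise to dilute away, so the signal should reflect sustained IRE1 activity. Could AGR2 simply be easing ER stress, or impairing reporter production? An effect large enough to cut Turquoise fivefold should also show in CHOP::GFP or the α cells. Resting α cells may have little signal to lose, but their drug-induced signal is unaffected too.

Next I wonder whether EF1 floods the ER with enough AGR2 to force an unnatural interaction. Goblet cells already make AGR2 very abundantly, so a large excess over that seems unlikely. More importantly, the α domain faces the same construct and does not respond. Dose could affect the size of the repression, but would not explain its selectivity.

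I would conclude that AGR2 does distinguish the two in cells: it selectively represses signalling through the IRE1β luminal domain, since both receptors share the α effector domains, and ER stress partly overcomes that repression. Direct binding, and the strength of the effect in goblet cells, would need separate experiments.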